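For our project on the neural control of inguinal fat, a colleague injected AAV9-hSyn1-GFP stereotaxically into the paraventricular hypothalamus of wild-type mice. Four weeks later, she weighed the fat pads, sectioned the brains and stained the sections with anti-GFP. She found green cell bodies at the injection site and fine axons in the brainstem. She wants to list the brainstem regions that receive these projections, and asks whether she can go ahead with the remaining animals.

Confirm that each injection is centred on the intended nucleus, and then carry on with the same vector. Spread into neighbouring regions is the main threat to this map, because their projections would be green too.

The promoter would deserve a second look if she were giving AAV9 systemically to label axons inside inguinal fat. There, hSyn1 can miss the TH-positive and CGRP-positive fibres, anti-GFP does not recover them, and EF1α is the better starting choice. Reports on that are mixed, so anyone imaging the pad should check reporter overlap with both markers.

Her virus, however, went directly into the brain, and the axons she is tracing belong to central neurons. hSyn1 is well established for that job, and its neuronal restriction is useful. The fat pads were only weighed, so no conclusion depends on labelling their nerves.

She should register the sections to an atlas, exclude misplaced injections, distinguish terminal fields from passing fibres, and list the regions labelled consistently across animals. There is no reason to change the construct.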